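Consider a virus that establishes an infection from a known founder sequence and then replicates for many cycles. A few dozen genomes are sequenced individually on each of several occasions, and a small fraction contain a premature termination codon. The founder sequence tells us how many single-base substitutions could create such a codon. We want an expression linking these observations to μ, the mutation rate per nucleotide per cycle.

Each specific substitution has probability μ/3, assuming equal rates. Thus T stop-creating opportunities, summed over all genomes, yield about Tμ/3 new stops. Defective genomes can also propagate, adding copies that inflate a raw tally.

Among n genomes with R opportunities each, chance produces about R × n(n−1)/2 × (μ/3)² matching pairs, far below one here. Matches therefore usually indicate inheritance. Count each distinct stop once per host, across all dates, to obtain N, giving μ = 3N/T.

Host-editing hotspots violate equal rates. Screen first and analyse them separately, merging only with evidence of descent.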